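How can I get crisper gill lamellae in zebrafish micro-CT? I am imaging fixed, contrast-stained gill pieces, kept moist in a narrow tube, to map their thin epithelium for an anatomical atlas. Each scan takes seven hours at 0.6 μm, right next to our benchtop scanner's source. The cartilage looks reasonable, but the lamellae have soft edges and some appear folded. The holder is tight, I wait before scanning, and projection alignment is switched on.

Radiant heat may be deforming the lamellae during acquisition. It keeps arriving after your wait ends, and alignment cannot unbend tissue. Reflect it away with several snug layers of reflective Mylar around the tube, taped outside the view, and make sure the mount rotates freely.

For support, embed the gill in just-melted cocoa butter in a straw about 4 mm across before wrapping. Despite being crystalline, the set butter gives an even background, so try plain thresholding. Evidence for the film is thin, so compare scans of a fresh piece, wrapped first and unwrapped second.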